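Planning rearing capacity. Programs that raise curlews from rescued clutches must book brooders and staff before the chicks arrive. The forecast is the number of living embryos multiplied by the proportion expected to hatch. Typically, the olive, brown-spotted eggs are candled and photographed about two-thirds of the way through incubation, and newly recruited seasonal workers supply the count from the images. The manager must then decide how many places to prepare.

The forecast inherits any bias in the count. Spotted, pigmented shells can conceal blood vessels and rings, so counting only visibly veined eggs risks leaving chicks without brooders. Workers should instead inspect the margin of the air cell from the blunt end, counting a sharply drawn margin as probably living and a diffuse one as probably dead or infertile. The margin softens after death as the contents disintegrate. Since this sign is not widely validated, managers should check it blind against eggs of known status and similar age before basing bookings on it.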